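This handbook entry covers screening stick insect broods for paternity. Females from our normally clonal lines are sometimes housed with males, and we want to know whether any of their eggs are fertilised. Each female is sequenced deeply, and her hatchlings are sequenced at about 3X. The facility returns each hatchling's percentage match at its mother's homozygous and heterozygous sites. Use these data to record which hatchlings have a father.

Mismatches at maternal homozygous sites arise from paternal alleles and from errors in library preparation, sequencing and alignment. The error can depend on genotype, so one female's fatherless young may fail a threshold that suits her relatives.

1. Include one to three independent libraries of each mother's DNA with her brood, at 3X. They show what an identical genome scores. Thinned deep reads omit variation between preparations.
2. Add known clonal and sexual hatchlings to confirm that the scores separate them.
3. Graph the maternal libraries female by female, because pooling hides poor self-matches. Equal ploidy, depth and reagents do not guarantee equal baselines.
4. Place thresholds at the fifth percentile of maternal and clonal controls, treating low groups separately. About one clone in twenty will miss each threshold.
5. Suspect a father only when homozygous match falls below the appropriate threshold. A hatchling resembling its mother's libraries gives no evidence of one.
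6. Withhold calls on wholly failing broods without maternal libraries. How often baselines shift in these insects is unknown, and those libraries are the direct check.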